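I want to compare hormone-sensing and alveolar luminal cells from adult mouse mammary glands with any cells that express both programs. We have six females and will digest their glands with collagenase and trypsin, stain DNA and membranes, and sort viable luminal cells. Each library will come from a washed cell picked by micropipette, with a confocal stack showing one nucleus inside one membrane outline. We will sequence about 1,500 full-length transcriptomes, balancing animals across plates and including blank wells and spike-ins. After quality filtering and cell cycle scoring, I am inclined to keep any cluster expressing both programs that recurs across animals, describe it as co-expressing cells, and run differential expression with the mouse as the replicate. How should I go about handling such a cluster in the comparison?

Two cells captured together are the usual worry when a cluster expresses two programs, especially when those cell types are neighbours in the tissue. Here, each library comes from an individually picked cell with a stack showing one nucleus inside one membrane. That is more direct evidence than a computational doublet score, which flags profiles resembling mixtures and could therefore discard exactly the cells you want.

RNA released during digestion could still accompany a single cell, particularly abundant milk protein transcripts. Washing dilutes that material, however, and your blanks and spike-ins help show the scale of background. Trace carryover should mostly add a few abundant transcripts across many cells. It is unlikely to give one distinct group substantial expression of a whole second program, including its transcription factors.

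Collagenase and trypsin can induce stress genes, and digestion and sorting can lose fragile cells. Those effects may shift the proportions you recover, but a general stress response would not readily produce both lineage programs. Cell cycle scoring will show whether proliferation is driving the grouping, while balanced plates and recurrence across animals make a single bad plate or unusual mouse an unlikely source.

The remaining issue is what the counts can support. You will have about 250 cells per mouse before filtering, so a population at five percent would contribute around a dozen per animal, enough for a useful pooled profile of moderately expressed genes. The markers that define the groups will differ by construction, so they serve as description rather than independent confirmation.

Keep the cluster if it recurs, and treat it as a third group called co-expressing cells, as you intended. Sum counts within each mouse and group, then compare it with the hormone-sensing and alveolar groups using mouse as a blocking factor. Given how the cells are collected, I am confident that this is a sound way to handle them.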